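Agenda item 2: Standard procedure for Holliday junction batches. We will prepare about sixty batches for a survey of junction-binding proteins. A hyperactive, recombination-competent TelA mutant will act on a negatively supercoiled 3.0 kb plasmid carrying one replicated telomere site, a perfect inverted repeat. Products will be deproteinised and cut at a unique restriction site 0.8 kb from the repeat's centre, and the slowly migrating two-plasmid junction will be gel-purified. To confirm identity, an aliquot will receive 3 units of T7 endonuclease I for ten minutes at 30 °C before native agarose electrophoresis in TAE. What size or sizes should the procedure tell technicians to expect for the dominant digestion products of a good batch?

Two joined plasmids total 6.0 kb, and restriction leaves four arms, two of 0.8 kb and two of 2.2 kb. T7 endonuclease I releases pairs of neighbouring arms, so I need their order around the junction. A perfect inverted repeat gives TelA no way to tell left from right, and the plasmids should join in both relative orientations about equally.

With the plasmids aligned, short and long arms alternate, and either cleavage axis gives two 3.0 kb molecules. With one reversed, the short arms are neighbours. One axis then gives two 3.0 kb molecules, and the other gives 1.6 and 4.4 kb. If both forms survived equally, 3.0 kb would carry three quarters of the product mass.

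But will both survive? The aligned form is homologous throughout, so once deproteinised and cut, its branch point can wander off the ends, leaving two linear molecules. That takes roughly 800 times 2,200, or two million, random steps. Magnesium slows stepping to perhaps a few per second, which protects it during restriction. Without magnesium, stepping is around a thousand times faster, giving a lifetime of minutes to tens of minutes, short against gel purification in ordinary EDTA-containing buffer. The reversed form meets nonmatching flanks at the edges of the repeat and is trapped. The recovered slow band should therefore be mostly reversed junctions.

Must the arms actually stay paired after digestion? My sizes depend on exactly two strands being cut. Cutting all four would erase the distinction between orientations and leave equal numbers of 2.2 and 0.8 kb pieces, with the longer carrying nearly three quarters of their stain.

Nothing about three units for ten minutes would lead me to predict that outcome. Only experimental evidence indicates that junctions formed by hyperactive TelA at perfect inverted repeats usually give single arms as their main products. Why remains unresolved, and the support is limited to this resolvase system, so I would neither extend it to ordinary junctions nor set a numerical yield. The first purified aliquot will show whether it holds here.

The procedure should specify about 2.2 and 0.8 kb as the expected dominant products replacing the slow band. Weaker 4.4, 3.0 and 1.6 kb bands are acceptable but unnecessary. TelA's ordinary resolution products could give a misleading match, so an untreated aliquot should be run alongside and should lack the two arm-length bands.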